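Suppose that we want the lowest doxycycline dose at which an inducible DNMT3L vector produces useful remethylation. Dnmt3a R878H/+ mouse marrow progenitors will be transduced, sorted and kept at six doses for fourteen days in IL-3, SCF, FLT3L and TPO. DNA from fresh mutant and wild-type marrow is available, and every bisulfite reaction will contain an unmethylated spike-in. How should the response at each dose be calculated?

Incomplete bisulfite conversion can masquerade as methylation, but the spike-in will reveal it. Less obvious is that withholding the inducer does not withhold the activity being induced. When an input has a second route into an experiment, a nominal dose of zero is really some unknown positive dose. Frog larvae kept unfed in apparently clean water can still fill their guts, possibly with microbes or debris, so growth credited to yolk may owe something to food.

In our cultures, the second route is the DNMT3A activity that survives the dominant-negative mutation. Measured from fresh marrow, even a useless dose would appear to work, and we would choose too little doxycycline. The true range of the dose response is also narrower than the fresh samples imply.

R878H/+ progenitors regain part of their missing methylation over two weeks with only an empty vector. Sustained DNMT3A expression in cytokines is the probable reason, as Dnmt3a-null cells stay close to where they began. The curve therefore needs a cultured baseline.

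Define the regions from the fresh samples, calling the wild-type mean W. Carry empty-vector cells through all fourteen days at each dose, and call their mean C. Calculate each response as (treated − C)/(W − C). Choose replication from a full-length pilot or, failing that, assume that culture alone closes half the gap, which requires about four times as many replicates.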